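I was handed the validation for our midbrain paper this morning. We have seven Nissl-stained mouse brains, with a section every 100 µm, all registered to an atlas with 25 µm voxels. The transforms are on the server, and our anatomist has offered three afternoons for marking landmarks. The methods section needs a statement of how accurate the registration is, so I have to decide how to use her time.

A hand-placed landmark has an error of its own, sometimes several times that of the registration. If I only measure the distance between her paired marks, the target registration error (TRE), I may mostly be measuring her. A second pass won't help if she picks the same wrong section twice. So one afternoon must go to a stack where I know the truth.

First she'll define about 20 well-spread atlas landmarks. I'll reslice the atlas at our typical oblique angle, every 100 µm, and discard partial end slices. Each slice gets a random rotation and shift, starting with limits of 2.5° and 10 pixels and adjusting to match our slides. I'll add nonrigid warps from our real registrations, alter the contrast and save every transform.

Then I'll register the stack with our settings untouched, including the angle and plane search. She'll mark the unregistered version and several real brains, choosing sections herself and seeing no transforms or results.

I'll call the true mapping G, the estimated one T, an atlas landmark a, its true position on the nearest slice s, and her mark h. After checking that G(s) falls within 50 µm of a, half our spacing, I need three 3D distances, each multiplied by 25 µm per voxel:

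- Her error is |G(h) − a|.
- The algorithm's error is |T(s) − G(s)|.
- Combined TRE is |T(h) − a|.

The paper will show all three distributions beside each marked brain's TRE, labelled as combined error. If real TRE resembles her error, we've probably reached the limit of what she can resolve. If it's much larger, I'll search the overlays for misregistration or ambiguous anatomy. I won't subtract, because the difference is noisy and the conditions differ.

I must also call the simulated algorithm error optimistic, since those slices have the atlas's own anatomy, no tears and warps our method can represent.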